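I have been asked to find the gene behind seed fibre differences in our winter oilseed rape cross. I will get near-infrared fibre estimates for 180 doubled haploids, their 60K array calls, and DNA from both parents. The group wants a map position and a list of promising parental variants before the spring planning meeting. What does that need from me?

Normally I would drop poorly called markers and compare alleles under the peak. But a SNP can segregate 1:1 even where one parent's C segment has been replaced by a second A copy, and filtering would erase my warning.

So I'll look for neighbours failing together in one parent and about half the lines, score that block as present or absent, and test it against fibre. The precedent is only one locus, so I'll want read depth (C near zero, A doubled) and sequenced junctions. Given those, I'll list both missing and doubled genes.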